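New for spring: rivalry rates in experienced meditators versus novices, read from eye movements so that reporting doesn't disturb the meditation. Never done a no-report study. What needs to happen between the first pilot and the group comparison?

The main job is to show that your eye measure tracks perception equally well in both groups, then freeze it before comparing them.

Start with five or six people and get reliable optokinetic nystagmus. Use oppositely drifting gratings at roughly 5 to 10 degrees per second, with a fusion frame and no fixation dot, which suppresses the response. Record at 250 Hz or more in runs of 60 to 120 seconds, and check early that the tracker can see through your stereoscope.

Next, collect button reports alongside the eye data, both in rivalry and in replays with physical reversals, including brief and mixed periods. Remove blinks and fast phases, smooth the slow-phase velocity over about 100 to 200 ms, and count a switch when it crosses a dead zone around zero and stays there for about 300 to 500 ms. Tune these settings, then test on fresh data, aiming to catch about 90% of replay reversals with few false alarms. Expect the eyes to lead the buttons by several hundred milliseconds.

Then pilot a few people from each group while they meditate. Lowered eyelids, drowsiness and attention to the breath can all weaken the nystagmus and masquerade as slow rivalry. Give everyone the same eyes-open instruction, and compare gain, blinks and unclassifiable time, using passive replay during meditation as your check. If the nystagmus disappears, frequency-tagged EEG is the best alternative.

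Even eye counts that correlate well with buttons can understate a group difference, probably because false alarms inflate slow rates while misses cost fast switchers most. Check by regressing detected on true rate across slow and fast replays, per group and condition. Corrected rate is (measured − intercept)/slope. Verify that on fresh data, and report raw and corrected rates.

For the main study, record about ten minutes each of ordinary viewing and meditation, so you can separate lasting group differences from meditative state. Put baseline viewing first to avoid carryover, repeat it afterwards, and leave button validation until last. Match the groups on age, since rivalry slows with it, and screen acuity and stereopsis.

Finally, preregister the pipeline and exclusions, and score blind, using switches per usable minute. For 80% power you need about 26 per group for d = 0.8, or 64 for 0.5, so start recruiting meditators now.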